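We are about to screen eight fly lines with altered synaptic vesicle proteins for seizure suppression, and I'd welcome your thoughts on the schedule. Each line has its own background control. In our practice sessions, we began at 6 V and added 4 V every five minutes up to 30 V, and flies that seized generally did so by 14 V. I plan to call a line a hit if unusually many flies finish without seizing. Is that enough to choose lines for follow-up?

Add a second schedule before calling hits. Your gentle opening trains may themselves guard against seizures, outlasting the five-minute gaps and favoring certain lines, so a fly with an ordinary threshold could finish unaffected.

For every line and its control, randomly send half the flies through your current steps and give the others only 22, 26 and 30 V. Compare seizing fractions under both. Advance lines that resist both as baseline suppressors, and flag those resisting only the gentle start as possibly dependent on prior stimulation. The protection is not firmly established and varies by strain, so check all eight.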